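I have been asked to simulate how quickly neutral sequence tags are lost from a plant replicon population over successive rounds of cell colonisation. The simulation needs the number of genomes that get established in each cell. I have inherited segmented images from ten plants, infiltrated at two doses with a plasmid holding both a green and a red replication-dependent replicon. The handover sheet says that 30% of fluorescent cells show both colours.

Drift depends strongly on founder number, so I need that input right before I write any code. I could put 0.30 into λ = 4 artanh(f) and get 1.2, but that presumes each colour supplies half the founders. The shared plasmid only tells me they were delivered equally. The same 30% corresponds to about 2.0 if the minority share is a fifth, and 3.6 if it is a tenth. So 1.2 is just a floor, and using it could make my tags vanish much too fast.

First, I will extract green-only (G), red-only (R) and double (B) counts for each plant and dose.

Second, I will use red-positive cells to ask how often green is missing. That proportion is exp(−λg), giving λg = ln(1 + B/R). By symmetry, λr = ln(1 + B/G). Then λ = λg + λr and the green share is p = λg/λ. Comparing total green with total red cells would understate the skew.

Third, if plants give similar λ, I will fit a common value per dose while letting each keep its own p. I will maximise the sum of G ln(Pg) + R ln(Pr) + B ln(1 − Pg − Pr), with Pg = (exp(pλ) − 1)/(exp(λ) − 1) and Pr the same using 1 − p.

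Fourth, I will bootstrap plants, watching for empty single-colour classes, which leave a sample's λ unbounded above.

Fifth, I need outside checks, since two parameters always fit three categories. I will compare doses, ideally tenfold apart, and ask for non-replicating co-delivery controls and a separate-plasmid comparison.

Finally, I will draw each colonised cell's founders from a Poisson distribution with parameter λ, excluding zero, whose mean is λ/(1 − exp(−λ)). I will rerun across the bootstrap range. My write-up must say that this assumes independent founders and no spread in the imaged tissue, and counts only detectable lineages.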